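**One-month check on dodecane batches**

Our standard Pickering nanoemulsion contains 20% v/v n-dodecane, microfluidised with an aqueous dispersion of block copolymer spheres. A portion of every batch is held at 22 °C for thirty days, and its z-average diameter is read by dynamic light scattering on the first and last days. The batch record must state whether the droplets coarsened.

1. **Do not sign off on matching z-averages.** They can agree even when ripening has substantially broadened the distribution.

2. **Use analytical centrifugation at the outset and weekly thereafter.** Separating droplets by size uncovers changes that one average obscures.

3. **Compare the volume-weighted cumulative curves, concentrating on width.** Broadening, growth or a new population beyond replicate scatter indicates coarsening.

4. **Without a centrifuge, check whether polydispersity clearly climbed.** This is evidence of broadening. If you have only matching z-averages, record coarsening as undetermined, because they cannot exclude it.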